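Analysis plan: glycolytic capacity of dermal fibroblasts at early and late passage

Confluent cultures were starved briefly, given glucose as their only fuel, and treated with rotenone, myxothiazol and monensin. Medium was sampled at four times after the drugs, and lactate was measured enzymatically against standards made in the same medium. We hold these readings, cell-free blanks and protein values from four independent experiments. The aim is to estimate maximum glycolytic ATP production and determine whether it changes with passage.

Capacity will be calculated directly from lactate release. We considered whether a sugar-free background also needs to be measured. That precaution applies when capacity is inferred from acidification, because cells given these drugs can show an acid signal without any sugar, and the standard corrections leave it in place. Our assay measures lactate itself, so acid from other sources cannot enter the estimate. No additional wells or subtraction are needed on that account.

For each well, we will subtract the cell-free blank and convert concentration to amount, allowing for the medium removed at each sampling. We will check that lactate accumulates linearly and fit its slope against time. Each glucose converted to two lactate yields two ATP, so the slope will be converted at one ATP per lactate and divided by protein.

Replicate wells will be averaged within each experiment. We will report both capacities in pmol ATP/min/µg protein, together with the mean difference between passages and its confidence interval, treating the independent experiment as the unit of replication.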